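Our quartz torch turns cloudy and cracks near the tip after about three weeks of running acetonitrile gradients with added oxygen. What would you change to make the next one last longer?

I'd cut the oxygen first, since excess makes the tip run hotter and speeds devitrification. At your highest acetonitrile percentage, lower it until the green carbon emission appears, then raise it until that just disappears, plus a small margin. Reducing solvent load with a 1 to 1.5 mm injector and a spray chamber near 0 °C lets you use less.

Check that the torch is centered in the coil, and try another 1 to 2 L/min of coolant argon. Sodium and potassium also attack hot quartz, so use ammonium buffers, divert the salt front, and wear gloves when handling it. A cloudy patch on one side suggests misalignment, while an even ring suggests heat or salts.

If it still fails within weeks, a ceramic outer tube is usually worth the price.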